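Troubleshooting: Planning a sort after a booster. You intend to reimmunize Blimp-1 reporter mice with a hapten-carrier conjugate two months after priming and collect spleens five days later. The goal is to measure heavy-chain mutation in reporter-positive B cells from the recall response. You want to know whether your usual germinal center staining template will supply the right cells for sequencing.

Check GL7 against reporter intensity in a pilot before reusing the template. On day 10 of a primary sheep red cell response in heterozygous Prdm1-GFP spleens, requiring GL7 loses mutated bright cells, while ignoring it admits largely unmutated GL7-negative dim cells. A recall response may divide differently.

Begin with B220-positive, IgD-low, CD95-positive cells, and take the reporter cutoff from wild-type germinal center cells. Your candidate fractions are GL7-positive dim, GL7-positive bright, and bright with little or no GL7. Also sample GL7-low dim cells and the two groups discarded in an early primary response: GL7-negative dim cells and B220-intermediate, CD138-positive plasma cells. Do not assume those are unmutated after a boost.

Count them all and sequence a few dozen index-sorted cells across the groups. Compare mismatches per hundred assessed bases with follicular and reporter-negative germinal center controls. Should unmutated cells turn up among the GL7-low bright cells, try a tighter plasma cell boundary based on recorded B220, CD95 and CD138.

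Set the final gates from the pilot's counts and mutation levels.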